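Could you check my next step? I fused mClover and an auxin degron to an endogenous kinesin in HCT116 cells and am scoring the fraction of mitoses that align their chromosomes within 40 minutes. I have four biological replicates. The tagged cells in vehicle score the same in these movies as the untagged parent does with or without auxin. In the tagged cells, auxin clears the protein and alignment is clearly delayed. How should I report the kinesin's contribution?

Keep this line and report the ordinary comparison of auxin with vehicle.

A fluorescent degron causes trouble when the fusion partly disables its target before induction. The vehicle cells then act like a knockdown, and removing the protein can appear to do little. Your tagged cells align their chromosomes as well as the parent in the very assay you are reporting, so that loss of baseline is absent. Rebuilding with a short epitope would gain you nothing for this question.

For each replicate, let V be the fraction aligned on time in vehicle and I the fraction in auxin, and calculate 1 − I/V. Report the mean and its confidence interval across the four replicates, treating each independent experiment as the unit. Put the parental values and the evidence of depletion in the same figure, since they show that auxin alone is harmless here and that the protein was removed.

You can conclude that the kinesin supports timely alignment. If you later measure a different phenotype, include the parent again for that assay.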